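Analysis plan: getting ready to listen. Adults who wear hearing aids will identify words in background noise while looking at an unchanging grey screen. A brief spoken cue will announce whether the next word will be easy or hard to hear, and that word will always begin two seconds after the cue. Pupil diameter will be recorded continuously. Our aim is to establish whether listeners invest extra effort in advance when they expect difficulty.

The primary outcome will be the linear regression slope of cleaned diameter against time, from −700 to +300 ms around word onset. We will fit each listener's easy and hard averages and compare the slopes within listeners. Mean diameter against a pre-cue baseline will be secondary, because last-moment effort and a slow pupil can leave sizes similar when dilation rates already differ. As this window is not established for listening, we will inspect the rise for linearity and check that moving the start by 100 ms either way preserves the effect's sign.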